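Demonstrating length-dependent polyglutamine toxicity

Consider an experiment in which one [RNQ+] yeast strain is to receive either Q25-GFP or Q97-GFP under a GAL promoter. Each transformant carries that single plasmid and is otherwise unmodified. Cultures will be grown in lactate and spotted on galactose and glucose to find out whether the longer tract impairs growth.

Direct spotting suits this comparison. Overnight galactose preculture matters when a suppressor is induced together with Q97, because rescue otherwise shows up as scattered colonies that are easily mistaken for escapers. These cells carry no suppressor construct, so there is no rescue to overlook.

Adjust the lactate cultures to equal density, spot tenfold dilutions on both media, and incubate at 30°C. If the two grow alike on glucose but Q97 falls behind Q25 on galactose, conclude that the longer tract is toxic.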